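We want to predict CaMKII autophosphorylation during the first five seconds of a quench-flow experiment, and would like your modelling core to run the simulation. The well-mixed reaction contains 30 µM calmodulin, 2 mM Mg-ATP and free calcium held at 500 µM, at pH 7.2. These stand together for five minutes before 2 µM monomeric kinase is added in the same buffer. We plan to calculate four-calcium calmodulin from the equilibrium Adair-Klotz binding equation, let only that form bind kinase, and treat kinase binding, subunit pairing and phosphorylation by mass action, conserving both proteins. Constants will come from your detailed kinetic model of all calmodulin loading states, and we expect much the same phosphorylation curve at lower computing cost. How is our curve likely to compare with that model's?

The shortcut drops partly loaded calmodulin, which can carry much of the activation when calcium is scarce, so let's see how much there would be. With the last binding steps having dissociation constants of roughly a few to twenty micromolar, 500 µM calcium leaves only a few percent short of full loading. Kinase binding tightens calcium binding further, so those few should mostly fill up once bound.

Is equilibrium fair over just five seconds? Calcium binding relaxes in milliseconds or faster at this concentration, and you allow five minutes. The kinase arrives in the same buffer, so there is no calcium jump. It does pull on the loaded pool, but it can take only 2 of the 30 µM, and you conserve both proteins anyway.

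Now, Mg-ATP does more than supply phosphate. ATP binds calcium, but it is free calcium that you hold fixed, so that is covered. Magnesium competes for calmodulin, but with roughly millimolar affinity and probably under a millimolar free, it should weaken calcium binding only about twofold, leaving us near saturation. One phosphorylation per kinase uses just 0.1% of the ATP, so depletion and ADP accumulation are negligible.

What about the kinase being monomeric? Subunits have to meet in solution, which could well limit the rate, but you keep that pairing step explicitly, with the same constants. Phosphorylation also traps calmodulin, though with this excess the kinase should be almost fully occupied either way. So both models should send nearly all their flux through the same fully loaded complexes at the same rates.

I expect your curve to lie almost on top of the detailed model's across the five seconds, with differences of a few percent at most. Let's run the reduced model as you've planned.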